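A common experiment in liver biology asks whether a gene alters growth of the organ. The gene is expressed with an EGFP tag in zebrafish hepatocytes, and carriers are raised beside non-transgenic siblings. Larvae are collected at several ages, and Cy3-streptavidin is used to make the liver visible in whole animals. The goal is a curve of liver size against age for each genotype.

A shared stain gives comparable areas only if it fills the liver in every group. Streptavidin binds endogenous biotin, so its signal depends on the condition of the cells. With UHRF1 overexpression, staining is present at 5 days post fertilization and gone by 7, while siblings stain normally. Declining hepatocyte function is the probable but unproven explanation. Tracing Cy3, even by hand, then overstates shrinkage, and excluding unstained animals may exclude every carrier. The remedy is to retain two labels and test their agreement.

1. Fix overnight in 4% paraformaldehyde. Dehydrate into methanol, store overnight at 4°C, and rehydrate.
2. Block for 90 minutes in 3% BSA, then incubate in 1:500 Cy3-streptavidin overnight at 4°C, processing the genotypes together.
3. Omit peroxide bleaching. If EGFP does not withstand fixation and methanol, detect it with anti-GFP.
4. Image the left side in both channels at each age. Look for green liver without red signal. Well-stained siblings make a technical fault unlikely.
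5. Choose an age when carriers show both labels. Outline their left lobes independently in each channel, leaving out gut and yolk.
6. Compute d = ln(EGFP area / Cy3 area) per larva. Accept agreement if the confidence interval of exp(mean d) lies near one, judged against the effect sought, and d does not change with size.
7. Given agreement, measure carriers by EGFP and siblings by Cy3 at all ages. Otherwise, cross an independent liver reporter into both groups or measure sections.
8. Report projected left-lobe area and the labels used, with staining loss as a separate phenotype.

This substitution rests on one transgenic model and assumes that agreement persists. Silenced or dedifferentiated tissue may lack EGFP, so examine some older livers anatomically. Where streptavidin labels the entire liver in all groups at all ages, it can serve throughout.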